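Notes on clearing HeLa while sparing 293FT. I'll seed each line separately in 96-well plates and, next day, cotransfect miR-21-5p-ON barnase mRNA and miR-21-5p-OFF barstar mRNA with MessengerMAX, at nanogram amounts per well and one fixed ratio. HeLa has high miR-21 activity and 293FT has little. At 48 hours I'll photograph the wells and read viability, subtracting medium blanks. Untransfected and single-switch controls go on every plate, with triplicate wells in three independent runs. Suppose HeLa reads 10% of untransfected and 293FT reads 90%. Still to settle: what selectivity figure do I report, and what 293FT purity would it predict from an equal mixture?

High miR-21 activity raises barnase and lowers its inhibitor barstar, so HeLa loses its RNA and dies. In 293FT, barnase stays low and barstar neutralises the leak. Each line is normalised to its own untransfected wells, so the relative survivals are 0.10 and 0.90.

Could differences in RNA delivery produce that gap instead? Uptake varies widely between cells, but the two mRNAs travel together in the same complexes at a fixed ratio. A cell receiving more barnase message also receives more barstar message, and since inhibition is tight and one-to-one, killing depends mainly on the balance that miR-21 sets. For delivery alone to explain the result, 293FT would have to take up much less RNA than HeLa, yet it is very readily transfected. Poor uptake may account for some surviving HeLa cells, but that is already included in the 10%. Dose variation does not change the interpretation.

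Selectivity is then the ratio of survivals, 0.90/0.10 = 9. I'll calculate it for each run from the averaged triplicates and give the geometric mean and spread across the three runs. An equal mixture of 100 cells of each line would leave 90 293FT and 10 HeLa, giving 90/(90 + 10), with viability signal standing in for cell number and growth taken as comparable.

**I'll report ninefold selectivity, predicting about 90% 293FT purity from a 50:50 mixture.**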